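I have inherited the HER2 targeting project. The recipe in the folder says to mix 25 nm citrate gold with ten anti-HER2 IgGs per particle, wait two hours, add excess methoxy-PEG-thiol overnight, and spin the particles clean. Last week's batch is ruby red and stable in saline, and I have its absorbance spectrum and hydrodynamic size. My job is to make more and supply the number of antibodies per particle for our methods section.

I could write down ten, but that is only what went in. PEG alone would explain the stability and a larger diameter. Merely adsorbed antibody can become undetectable after a night in excess thiol and washing, probably because the thiol displaces it. Going on first, with room to spare, does not secure it. With a sulfur-terminated linker, I can plan on keeping about half.

Here is what I need to do.

1. I will react the IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, at 2.5 linkers per antibody, in HEPES-buffered saline, pH 8.6, overnight at 4 °C. This is the change that matters most.
2. I will mix the product with bare gold for two hours at 4 °C, starting near ten IgGs per particle and titrating to stay below aggregation.
3. I will add excess 5 kDa methoxy-PEG-thiol, leave it overnight at 4 °C, and wash by centrifugation.
4. I will take unmodified IgG through the same steps on gold. Labs disagree about this loss, so I need to see whether it happens here.
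5. I will divide the washed sample's absorbance at 450 nm, in a 1 cm cuvette, by 1.1 × 10⁹ M⁻¹ cm⁻¹ to get particle molarity.
6. I will strip with DTT, heat with SDS at 95 °C for 15 minutes, pellet the gold, and run the supernatant on SDS-PAGE with a fluorescent stain. PEG shifts bands, so I need both PEGylated and unmodified standards.
7. I will calculate antibodies per particle as (protein mass / protein molar mass) / moles of particles.

For loading, I will assume five IgGs per particle, or about 1.2 µg per 10¹² particles. An empty lane gets reported as an upper bound from my faintest visible standard. Each batch needs its own count, followed by a cell-binding check against PEG-only gold.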